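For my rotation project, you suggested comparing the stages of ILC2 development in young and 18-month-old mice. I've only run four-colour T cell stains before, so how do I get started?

Start by getting the panel working on spare young mice, with help from your flow core, and reserve the aged animals now.

1. Titrate a viability dye, CD45, CD127, Flt3, α4β7, PD-1, ST2, IL17RB, IL18Rα and a single-channel lineage cocktail (CD3, CD5, CD19, B220, CD11b, Gr-1, Ter119, NK1.1). Give CD127 and IL17RB bright fluorochromes.
2. Stain five million marrow cells for 30 minutes on ice after Fc block, with single-stain and fluorescence-minus-one controls. Acquire two to three million events.
3. Within live CD45⁺ Lin⁻ CD127⁺ cells, identify Flt3⁺ lymphoid progenitors and ST2⁺ ILC2s. Split Flt3⁻ ST2⁻ IL18Rα⁺ cells into ILC progenitors (PD-1⁺ IL17RB⁻) and early (PD-1⁺ IL17RB⁺) and late (PD-1⁻ IL17RB⁺) ILC2-committed precursors. Leave α4β7 ungated, since it falls as IL17RB appears and you'd lose late precursors.
4. Once two practice runs agree, check that the gates hold in an old mouse. Then compare about six sex-matched mice per age, running both ages each day.

Report cells per femur as well as percentages, because myeloid expansion in old marrow distorts frequencies.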